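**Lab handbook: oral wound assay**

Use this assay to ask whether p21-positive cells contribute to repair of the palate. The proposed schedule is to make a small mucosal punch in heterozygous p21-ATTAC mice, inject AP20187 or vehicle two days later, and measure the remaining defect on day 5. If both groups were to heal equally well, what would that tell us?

It would leave their role unresolved. In young males' skin, one pre-wound dose slows closure in homozygotes, while heterozygotes and day 3 dosing show no significant effect. Labs disagree, and palate may differ, so check:

1. Inject 2 mg/kg or vehicle intraperitoneally 3 hours before wounding and measure on days 1–3, to catch early effects.
2. Count p21-positive cells by layer in another full-sized cohort 24 hours after dosing, because depletion can be uneven.
3. If depletion is poor, try homozygotes, since copy number may matter. Switch if they deplete clearly more.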